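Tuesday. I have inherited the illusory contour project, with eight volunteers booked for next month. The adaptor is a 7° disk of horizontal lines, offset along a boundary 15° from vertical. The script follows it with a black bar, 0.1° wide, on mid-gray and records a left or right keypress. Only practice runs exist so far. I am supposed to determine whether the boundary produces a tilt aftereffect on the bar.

As written, a null would tell me little. The lines disappear at test, and changing the background weakens aftereffects even with mean luminance preserved. Scaling by bar-to-bar adaptation won't rescue it, since that condition suffers no such change.

I need horizontal lines behind the bar, with identical width, spacing, luminance, field and disk. I'll draw them without offsets, halfway between the adapting positions. A second version will avoid crossings, using a 0.5° gap with ends jittered by up to 0.3°. Gray and jittered vertical dashes will be my mismatches at equal mean luminance, with total dash length equal to the gapped lines.

Each background gets its own baseline, and I'll counterbalance adaptation order. Fitting P(clockwise) = 1/(1 + exp(−a(x − b))) to angle x gives me the shift in b, while a drop in a flags harder judgments. My key result is each volunteer's matched shift minus their mismatched shift.

I expect much less than bar-to-bar, which I'll also run. With so little prior evidence, I must measure the size myself.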